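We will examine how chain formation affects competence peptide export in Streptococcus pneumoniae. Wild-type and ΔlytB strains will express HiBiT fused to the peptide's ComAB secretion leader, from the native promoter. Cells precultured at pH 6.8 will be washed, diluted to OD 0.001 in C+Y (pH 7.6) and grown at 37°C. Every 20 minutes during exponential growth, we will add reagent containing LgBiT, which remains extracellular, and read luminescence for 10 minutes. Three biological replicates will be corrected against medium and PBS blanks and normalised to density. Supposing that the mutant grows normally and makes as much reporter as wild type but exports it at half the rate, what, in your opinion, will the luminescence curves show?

Your signal depends on HiBiT meeting LgBiT outside the cell, so the first thing to consider is whether anything releases it without export. Pneumococci autolyse readily, and competent cells can lyse their neighbours. However, you are sampling exponential growth, well before stationary-phase autolysis, and the extracellular reagent is designed to leave membranes intact. Anything spilled during washing is largely removed or diluted, and LytB loss chiefly affects cell separation. As a rough illustration, if wild type exported only 10% of its reporter and the mutant 5%, lysis of 1% of both populations would move the ratio from 0.50 to about 0.54. To obscure the difference, lysis would have to release about as much as export does, which is unlikely once ComAB is induced.

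The medium and detection reagent also deserve a thought. C+Y can contribute background and absorb some light, and its pH drifts with growth, but equally growing strains share these effects, and the medium blank handles the background. The exported tag is small and should diffuse away from chains to meet LgBiT. Chaining can alter light scattering somewhat, but is unlikely to cause the twofold error in optical density needed to cancel your effect.

Finally, the acidic preculture holds competence off, and the shift to pH 7.6 permits it. Slower export of the native peptide could delay that positive feedback and temporarily widen the gap, although your assumption of equal reporter production leaves little room for this.

I would expect both curves to start near background and rise steeply as competence develops, with the ΔlytB curve clearly lower, at roughly half the wild-type signal after blank correction and density normalisation. The mutant will therefore reach any given luminescence later. Because the readings reflect accumulated extracellular peptide, compare the rise across the 20-minute samples, where the mutant's slope should also be about half.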